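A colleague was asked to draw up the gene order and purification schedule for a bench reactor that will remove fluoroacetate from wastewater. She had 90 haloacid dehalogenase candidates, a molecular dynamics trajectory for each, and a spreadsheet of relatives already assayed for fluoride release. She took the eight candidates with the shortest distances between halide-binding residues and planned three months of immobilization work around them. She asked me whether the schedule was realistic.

Picking the tightest halide pockets is a natural way to make a shortlist, but simulated pocket distances overlap between enzymes that defluorinate and enzymes that do not. Her three months could go to proteins that only remove chlorine. Choosing a clade would not repair the list, since both kinds share branches. Specificity depends partly on distant residues, notably at the C-terminus.

I advised her to redo the selection before fixing any dates. She should align the spreadsheet enzymes and candidates with a structure-aware tool, retain both termini, remove invariant columns, and one-hot encode the remainder. She should then train a 1,000-tree random forest on the assay outcomes and test it on withheld sequence clusters, against simply copying the nearest homolog's label. If neither predicts well, she should choose for diversity. Otherwise, about six slots should go to dissimilar candidates with probabilities above roughly 0.8, and two to lower scorers.

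This ranking has had little prospective testing, so immobilization should wait until ion chromatography confirms fluoride release by purified protein.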